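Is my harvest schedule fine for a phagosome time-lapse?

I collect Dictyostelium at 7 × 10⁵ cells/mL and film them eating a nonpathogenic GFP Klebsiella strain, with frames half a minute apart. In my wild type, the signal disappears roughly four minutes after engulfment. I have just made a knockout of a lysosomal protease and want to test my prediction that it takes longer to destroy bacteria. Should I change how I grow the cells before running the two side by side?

Keep your schedule and collect both strains at 7 × 10⁵/mL. A four-minute baseline causes trouble when you hope to show faster destruction, because there is hardly any interval left to shorten. That is when you would slow the wild type by growing denser cultures. You predict a defect, and lingering bacteria will stand out well against a quick control. Film density-matched wild type in every session, plot Kaplan–Meier curves from engulfment, censor bacteria still glowing when tracking stops, and use independent experiments as your replicates.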